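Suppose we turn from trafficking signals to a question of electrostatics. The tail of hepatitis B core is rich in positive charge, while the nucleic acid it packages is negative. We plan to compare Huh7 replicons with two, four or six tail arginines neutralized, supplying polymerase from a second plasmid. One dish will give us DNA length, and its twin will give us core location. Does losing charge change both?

Notice that the second plasmid can affect both measurements. We include it because the tail's coding region overlaps the polymerase gene, and most such mutants cannot replicate alone. It is tempting to add enough for the darkest DNA bands. Yet accounts from Huh7 cells describe weaker nuclear accumulation with excess helper than with a little. We could end up crediting charge with a pattern partly set by our transfection mixture.

So first, choose a small dose. Divide the replicon mass by five and stay beneath it. With 500 ng of replicon, we might take 60 ng. Other ratios could serve equally well, and the nuclear share may dip even here.

Second, test it, particularly because our mildest mutant may have a faint phenotype, for which this guide has not been validated. Give wild type and an established nuclear mutant either the helper or 60 ng of empty vector. Why measure wild type? Because it too can be nuclear, especially early on or when little core is made.

Third, fix everything at one time, use one antibody, hide the labels, and count mainly nuclear cells among those expressing core. Run a Western blot, and match core levels before you interpret any movement.

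Fourth, act on the counts. If both nuclear shares are steady, keep the dose. If either drops, go lower.

Finally, run the charge series with a helper-free partner for every mutant. A mutant earns the description cytoplasmic only when that partner agrees.

You will recover DNA synthesis only in part. That may be a property of the neutralized tails, which is just what we came to investigate. We will therefore measure DNA length at one low, tested dose and read localization from both sets of dishes.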